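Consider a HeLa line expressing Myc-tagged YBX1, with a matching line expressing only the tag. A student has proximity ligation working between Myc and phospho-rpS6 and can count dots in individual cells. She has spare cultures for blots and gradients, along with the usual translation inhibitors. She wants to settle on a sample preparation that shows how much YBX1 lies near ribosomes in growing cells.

A count taken after the strongest available block could understate the association, because it assumes that a stalled ribosome keeps its partners. The right preparation follows from what produces a dot.

1. Write mean dots per cell as approximately D = B + kA. Here B is background, A is the number of neighboring YBX1 and ribosome pairs at fixation, and k is the chance of detecting a pair.

2. Let a drug multiply A by a factor r, giving D(treated) = B + krA. If the association needs active translation, r can be well below one even though ribosomes remain on mRNA. Irreversible inhibition does not force r to equal one.

3. Measure B in the tag-only line and D(vehicle) in cells fixed without inhibitor. Subtracting and dividing gives r = (D(treated) − B)/(D(vehicle) − B).

4. That cancellation assumes equal detection and protein supply, so blot for YBX1 and for phosphorylated and total rpS6. Extra rpS6 phosphorylation cannot reveal a partner that has left.

5. The cells must also remain in the intended state. Blot for phosphorylated and total eIF2α, since a rising ratio marks initiation arrest. Emetine and prolonged, strong cycloheximide can raise it while reducing dots.

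6. Begin, therefore, with cycloheximide at 100 µg/ml for 15 minutes at 37 °C, followed by prompt fixation. The deciding test is that r stays near one with eIF2α phosphorylation at baseline. Otherwise, decrease the dose or time, or use no inhibitor.

7. In separate arms, apply puromycin and cycloheximide at 200 µg/ml for one hour. Both should lower r markedly if the association requires translation.

8. Confirm on sucrose gradients that YBX1 accompanies polysomes after mild cycloheximide and shifts away after puromycin.

The algebra is general, but the drug conditions have support from just one protein. Dose and duration have not been disentangled, and eIF2α phosphorylation is not a proven cause of the loss.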